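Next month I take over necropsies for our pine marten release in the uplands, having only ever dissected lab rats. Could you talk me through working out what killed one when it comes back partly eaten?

Start by separating killing from scavenging: wounds made in life bleed into surrounding tissue, while later feeding leaves pale edges.

Photograph the site and, wearing gloves, swab wound margins for predator DNA before moving anything. Check inside the mouth and keep any feathers for identification, since a marten may bite its attacker. Eagle feathers there suggest an eagle kill even with the wounds eaten, though this is untested in martens. Chill the carcass, examine it within 48 hours, and radiograph for shot if possible.

Skin it completely, since fur hides punctures. Bruised, paired holes over the neck or chest suggest a fox or other carnivore, so measure their spacing. Deep talon punctures (check the nape and shoulders) and plucking suggest a raptor, and extensive crushing a vehicle.

Then open it like a rat, using a mask and extraction because of bird flu. No fat and gelatinous marrow indicate starvation. Freeze liver for toxicology and fix organ slices in 10% buffered formalin.

Record "undetermined" when too little remains, and practise on roadkill first.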